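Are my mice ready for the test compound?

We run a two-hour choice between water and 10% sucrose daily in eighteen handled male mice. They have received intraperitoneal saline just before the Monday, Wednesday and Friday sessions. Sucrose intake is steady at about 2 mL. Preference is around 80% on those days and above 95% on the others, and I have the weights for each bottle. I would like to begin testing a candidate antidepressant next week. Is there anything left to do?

Best answer: Switch to saline injections every day, and hold the compound until water intake after injection returns to its uninjected level.

Your bottle weights should show why. Preference is 100 × sucrose / (sucrose + water), so 80% with 2 mL of sucrose means 0.5 mL of water, compared with about 0.1 mL at 95%. An injection can provoke this extra drinking despite thorough handling. With rest days in between, it can keep returning, whereas daily injections tend to reduce it within several sessions. Neither steady sucrose intake nor normal rest days demonstrate readiness.

Correct for drip using an empty cage, and get reference ranges from three or four uninjected sessions. Look for three injected sessions running with both water and preference inside those ranges, then continue daily saline right up to dosing. Use the last saline sessions as baseline and retain a concurrent saline group.

That three-session rule has not been validated, and daily dosing may help partly through sheer number of injections. Plot your water volumes and extend the schedule if they remain high.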